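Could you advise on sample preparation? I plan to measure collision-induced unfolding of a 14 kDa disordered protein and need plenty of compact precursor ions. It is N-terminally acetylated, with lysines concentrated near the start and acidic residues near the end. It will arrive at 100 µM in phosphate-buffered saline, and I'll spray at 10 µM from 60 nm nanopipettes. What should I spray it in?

You're right to ask, because the spray solution's ingredients will hugely outnumber your protein, and at those odds even slight interactions have consequences. People studying how cells package cargo face this with acetate, which fills their buffers and possibly displaces cargo from its binding site.

For you, the vulnerable interaction is the pull between the lysines and the acidic end. Surrounding ions screen it and the chain loosens. Your emitters would cope with a salty sample, so you could get a respectable spectrum with few of the ions you need.

Use low ionic strength. Increasing it, even with ammonium acetate, gives extended ions of higher charge, and sodium adducts won't shrink them back. Exchange thoroughly into about 20 mM ammonium acetate, since tenfold dilution alone would leave around 14 mM NaCl. Keep the source gentle, measure mobility for every charge state, and pick a strong, low-charge precursor that proves compact.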